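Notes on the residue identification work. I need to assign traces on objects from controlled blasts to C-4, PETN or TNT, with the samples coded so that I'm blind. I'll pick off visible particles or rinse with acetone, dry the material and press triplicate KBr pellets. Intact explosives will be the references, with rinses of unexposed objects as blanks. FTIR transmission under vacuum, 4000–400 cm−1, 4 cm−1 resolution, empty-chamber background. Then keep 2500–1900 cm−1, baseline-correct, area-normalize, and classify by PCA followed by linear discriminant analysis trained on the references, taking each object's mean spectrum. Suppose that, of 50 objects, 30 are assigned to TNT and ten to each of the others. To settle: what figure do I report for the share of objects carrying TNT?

Let's ask what actually reaches the classifier. TNT's nitro bands lie near 1540 and 1350 cm−1, PETN's nitrate ester bands near 1650 and 1280, and the nitramine bands of RDX in C-4 near 1590 and 1270. We might worry about losing the C–H stretches around 3000, but we could easily spare those if we kept the fingerprint region. Keeping only 2500–1900 discards both, and none of these explosives has a useful fundamental band in that window.

So what else puts signal there? KBr is transparent, but grinding and pressing create variable scattering and sometimes fringes. Acetone can extract material from the objects, including nitrile-containing plastics that absorb near 2240. Any difference in residual carbon dioxide between sample and background appears near 2350, although vacuum keeps it small. Area normalization then magnifies whatever remains. Pure references might separate on weak overtones and combination bands, but in blast traces those would probably be swamped.

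Finally, our discriminant analysis must give every object one of three labels, even if it carries nothing. Thirty TNT calls could simply mean that featureless spectra fall nearest the TNT references. Triplicates and coding would not correct that, and the blanks would receive explosive labels too.

We therefore have no TNT share to report yet, and should not quote 60%. We should return to the saved full spectra, retain roughly 1800–400 cm−1, retrain, and allow an unidentified category for objects lacking diagnostic bands above the blanks. Then we can fix the calls, break the code and report the share.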